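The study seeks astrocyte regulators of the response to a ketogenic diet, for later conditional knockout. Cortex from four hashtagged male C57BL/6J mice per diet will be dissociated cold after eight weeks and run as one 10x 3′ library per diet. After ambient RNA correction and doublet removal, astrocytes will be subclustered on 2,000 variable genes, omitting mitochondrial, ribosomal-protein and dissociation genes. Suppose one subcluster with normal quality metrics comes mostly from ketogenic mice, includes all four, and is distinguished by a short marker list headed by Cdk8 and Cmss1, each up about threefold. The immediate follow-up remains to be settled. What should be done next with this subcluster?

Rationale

Cdk8 is an attractive candidate, because it encodes a Mediator kinase involved in metabolic transcription. Its appearance in all four ketogenic mice seems to strengthen the case. Those animals, however, share one capture and one library preparation. Hashtags exclude a single aberrant mouse, but anything peculiar to that library would affect all four and be indistinguishable from diet.

Dissociation stress and doublets are weak explanations. The tissue is processed cold, doublets are removed, and the leading markers are neither immediate early genes nor signatures of another lineage. A real metabolic state remains possible, although it would be expected to bring a broader programme of fatty acid, ketone or glucose handling genes.

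The particular pairing is more telling. Mouse Cdk8 and Cmss1 contain intronic sequence resembling ribosomal RNA, and when introns are counted, rRNA-derived reads can be assigned to them. A difference in rRNA carryover or mispriming between libraries could thus raise both severalfold without changing either messenger. Omitting ribosomal-protein genes does nothing about rRNA itself. Standard quality metrics can remain normal, and ambient correction need not remove material originating inside the cells. Among otherwise similar astrocytes, a few such features can create a subcluster.

The existing alignments can separate these explanations. Misassigned reads should pile up in narrow intronic intervals, track Gm42418 or Lars2, and probably be elevated in other cell types from the same library. True induction should increase reads at the genes' terminal exons and survive exclusion of those intervals.

The next step is therefore a reanalysis: inspect coverage at both loci, mask the rRNA-like intervals, recount and recluster. A library artefact is much the likelier reading, though unproven until then, and the subcluster is expected to dissolve. No knockout work should be based on it unless it persists and is reproduced in independently prepared libraries with both diets pooled in each.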